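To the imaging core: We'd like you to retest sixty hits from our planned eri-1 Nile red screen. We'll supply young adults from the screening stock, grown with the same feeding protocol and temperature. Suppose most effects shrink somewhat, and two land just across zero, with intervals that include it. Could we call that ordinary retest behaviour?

Sign changes among hits from a sensitised strain can be meaningful. When such hits move into wild type, a few really reverse, possibly because silencing becomes shallower or reaches fewer tissues, and calling them noise loses real biology.

Those explanations need a difference in RNAi sensitivity between the rounds, and yours have none. We would be imaging the same strain, fed in the same way. Hits picked for extreme scores tend to shrink when remeasured, and estimates near zero can fall on either side by chance.

So yes, the usual reading holds. Report the clones that repeat as confirmed in eri-1, use the retest values for their effect sizes, and list those two as unconfirmed.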